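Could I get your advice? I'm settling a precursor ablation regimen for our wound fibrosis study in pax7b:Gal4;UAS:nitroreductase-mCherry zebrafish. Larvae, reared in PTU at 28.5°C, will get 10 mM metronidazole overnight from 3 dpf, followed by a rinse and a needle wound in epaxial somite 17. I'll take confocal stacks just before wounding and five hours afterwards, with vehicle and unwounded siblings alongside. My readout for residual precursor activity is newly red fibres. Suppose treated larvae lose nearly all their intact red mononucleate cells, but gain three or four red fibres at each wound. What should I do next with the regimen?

Three or four red fibres could look like survivors rebuilding muscle, so the first thing to ask is whether that fits your timing. Five hours is very short for precursors to activate, reach a wound and make new fibres, which generally takes a day or more. A survivor could colour an existing fibre by fusing with it, but several such events at every wound, so soon after losing nearly all the red cells, would be surprising.

Your needle offers a quicker route to red signal. Ablation leaves mCherry in dying cells, fragments and phagocytes, and the protein can stay fluorescent well after its source has died. Tearing through that material while opening fibre membranes could let label enter existing fibres. Injured fibres can also become autofluorescent, or contract and concentrate faint label acquired earlier. Your unwounded siblings cannot exclude these effects, and vehicle larvae lack the same debris. I can't tell which mechanism would dominate, but none requires a living precursor.

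Too little drug seems a weaker explanation, since 10 mM overnight is already a substantial exposure and its visible targets have almost disappeared. Going higher or longer risks general toxicity that could itself alter fibrosis. What remains plausible is that your transgene misses some precursors. UAS expression is often mosaic, and pax7b does not mark every muscle progenitor. Cells lacking nitroreductase would escape a stronger dose too, and might repair the wound without ever looking red.

I would keep the regimen as it is and stop treating red fibres at five hours as evidence of residual activity. I'm fairly confident they would mostly be existing, injured fibres, though that does not prove complete ablation. Before the fibrosis study, follow one treated and vehicle batch to two or three days after wounding, looking for returning red mononucleate cells and thin new fibres. Then stain those larvae for Pax7 to reveal any unlabelled precursors that your live imaging would miss.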